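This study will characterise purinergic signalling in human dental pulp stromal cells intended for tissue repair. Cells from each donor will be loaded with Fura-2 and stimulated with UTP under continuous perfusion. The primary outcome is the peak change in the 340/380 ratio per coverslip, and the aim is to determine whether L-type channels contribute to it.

Verify depolarisation-evoked entry and a flat blocker wash-in before analysing inhibition. Nifedipine at 1 µM can increase Ca²⁺ in some non-excitable cells, so unrecorded pretreatment could imitate block. Its effect in these cultures is unknown.

If UTP-responsive cells ignore 50 mM KCl (replacing equimolar NaCl), we will report L-type involvement as unlikely. Otherwise, fresh coverslips will be imaged for two minutes before and ten minutes during nifedipine exposure, without UTP. We will calculate ΔR as each cell's ratio minus its pre-drug mean. Any increase exceeding vehicle and noise, however brief, will exclude nifedipine as a test.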